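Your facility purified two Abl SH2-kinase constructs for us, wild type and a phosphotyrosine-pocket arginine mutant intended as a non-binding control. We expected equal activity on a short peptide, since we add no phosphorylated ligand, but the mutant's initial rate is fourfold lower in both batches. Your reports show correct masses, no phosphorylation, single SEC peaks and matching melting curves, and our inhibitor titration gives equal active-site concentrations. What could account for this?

The likeliest explanation is that the mutation has weakened the SH2 domain's stimulation of the kinase. In active Abl, the SH2 docks on the kinase N-lobe and raises activity without needing a phosphorylated ligand. That interface is separate from the phosphotyrosine pocket, but replacing the buried arginine could disturb it in a folded, ligand-free domain, leaving SEC, melting and active-site counts unchanged.

The other serious possibility is that phosphotyrosine appears during the assay. Once ATP is added, Abl can autophosphorylate, and an intact pocket could help wild type activate itself faster. Our reports only describe the protein as supplied.

I'd check that first, because it is quick. Take early time points for a phosphotyrosine or pTyr412 blot, look for upward curvature in the progress curves, and vary enzyme concentration. A gap that grows with time or concentration suggests autophosphorylation, in which case compare the proteins after activating both to the same extent. A constant gap without phosphorylation favours altered coupling.

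To test coupling, compare ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant SH2 domains under identical conditions. Map shifted or missing peaks onto active Abl. Changes reaching the interface around I164 make the control suspect, but don't prove weaker docking. So also measure peptide Km and kcat alongside the isolated kinase domain and the I164E interface mutant, ideally with the double mutant too. If the arginine substitution acts through docking, it should cost little extra in the I164E background.

For your control, try a gentler pocket substitution such as S173N, confirming loss of phosphopeptide binding, normal basal activity and unshifted interface peaks. The arginine mutant alone can't show that activity requires binding.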